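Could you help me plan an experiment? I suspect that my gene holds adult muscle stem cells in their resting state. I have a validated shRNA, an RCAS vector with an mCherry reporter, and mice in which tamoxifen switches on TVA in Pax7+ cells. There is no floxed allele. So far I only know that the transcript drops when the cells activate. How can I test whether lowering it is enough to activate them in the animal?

The usual first move is to injure the muscle, because RCAS works best in cycling cells. However, injury starts activation signaling within minutes and would mask your effect. You can often get enough labeling through the bloodstream instead.

Wait three days after tamoxifen, then give concentrated targeting or scrambled virus by tail vein daily for three days. Leave the muscle untouched. Evidence for this is thin and labs report mixed outcomes, so first measure what fraction of Pax7+ cells you can label. Include mice without TVA for background, and give EdU during dosing to see whether infection favors dividers.

Check a few animals at 72 hours, when fibers should be unlabeled. Take the others three weeks after dosing and fix immediately. Stain for laminin with Pax7 or MyoD.

Expect more than 95% of red single cells in controls to express Pax7 and fewer than 5% to express MyoD. If knockdown raises both the MyoD+ share and the number of red fibers per red single cell, your hypothesis is supported for the cells you reached.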